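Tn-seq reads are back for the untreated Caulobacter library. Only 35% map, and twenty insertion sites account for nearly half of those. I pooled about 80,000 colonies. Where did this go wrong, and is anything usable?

My best bet is PCR jackpotting from too few junction fragments, so the mutant pool may be fine. Alternatively, a few clones took over during outgrowth.

Inspect the commonest unmapped reads. Adapter or transposon sequence calls for better trimming or dimer cleanup, while delivery vector suggests donor carryover or plasmid integration. Remap, set aside the twenty sites and count unique insertions. Tens of thousands could support preliminary analysis, but a few thousand won't support essentiality calls.

Then make two independent preps from the same DNA, using about 1 µg each and minimal PCR cycles. Different dominant sites implicate PCR. The same twenty suggest a skewed pool, so return to the earliest frozen stock or rebuild without liquid outgrowth. Hold the treated samples until you know.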